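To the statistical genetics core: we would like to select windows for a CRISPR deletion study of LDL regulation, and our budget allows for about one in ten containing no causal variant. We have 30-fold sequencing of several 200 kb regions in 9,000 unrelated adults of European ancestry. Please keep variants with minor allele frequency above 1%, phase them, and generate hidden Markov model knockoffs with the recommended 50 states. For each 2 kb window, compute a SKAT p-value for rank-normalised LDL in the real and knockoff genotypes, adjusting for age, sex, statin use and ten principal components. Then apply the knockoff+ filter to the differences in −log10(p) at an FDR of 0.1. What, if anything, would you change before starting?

You have 9,000 unrelated people, deep sequencing and a sensible set of covariates. Genotyping error should be small, and ancestry is reasonably handled. Hidden Markov models can reproduce very rare variants poorly, but your 1% cutoff removes the worst of that problem. The difference in log p-values is also a legitimate statistic, since swapping a window with its knockoff reverses the sign.

Now look at the spacing. The usual knockoff recipe, including its recommended number of states, grew up around genotyping arrays, whose markers typically lie kilobases apart. You will retain every common variant, including many almost perfect proxies, and ask about 2 kb windows within haplotype blocks that may span tens of kilobases.

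A valid knockoff must preserve a variant's correlation with its neighbours. If a perfect proxy lies in the next window, the knockoff must essentially copy the original, and even a causal window scores near zero. If the fitted model instead smooths away that correlation, a noncausal window can tag the causal variant better than its knockoff does and win unfairly. SKAT can accumulate that advantage over several variants. Adding states might improve the fit, but cannot distinguish windows that are always inherited together.

The filter makes this more pressing. At an FDR of 0.1, knockoff+ must select at least ten items or none. Several regions may not contain ten separable signals, so a long list of adjacent windows would not necessarily be good news.

I would change the unit of selection, merging tightly linked windows into groups and generating group knockoffs to match. Budget for deleting across each selected group, because the error rate will apply to groups. Before committing money, run one calibration using your real genotypes, with LDL repeatedly simulated from known causal variants, and proceed only if false selections average about a tenth or less with useful power. I am fairly confident that the original design cannot reliably deliver 2 kb resolution, but less sure whether it would fail through false selections or an empty list.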